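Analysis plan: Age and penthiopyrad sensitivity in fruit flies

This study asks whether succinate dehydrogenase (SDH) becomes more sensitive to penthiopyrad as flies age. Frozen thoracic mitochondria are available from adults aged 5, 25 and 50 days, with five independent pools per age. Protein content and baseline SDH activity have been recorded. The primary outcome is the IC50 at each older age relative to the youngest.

Potency will be determined by succinate:cytochrome c reductase with no quinone added, because the quinone in conventional dye assays competes with penthiopyrad and inflates IC50s. Pools will be matched for baseline SDH activity so that declining activity cannot mimic changing sensitivity.

Malonate-corrected rates at 550 nm, expressed as fractions of vehicle, will be fitted to 1/(1 + ([I]/IC50)^h), where h is the slope.

Parallel titrations will use 20 mM glycerol-3-phosphate, whose route avoids SDH while sharing endogenous quinone and complex III. Age ratios will be ascribed to SDH only where these control IC50s are much higher.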